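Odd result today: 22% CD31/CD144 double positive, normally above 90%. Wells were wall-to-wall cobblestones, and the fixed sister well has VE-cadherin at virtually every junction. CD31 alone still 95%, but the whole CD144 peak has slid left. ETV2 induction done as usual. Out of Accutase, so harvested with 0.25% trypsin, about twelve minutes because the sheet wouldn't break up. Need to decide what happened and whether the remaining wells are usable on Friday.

The trypsin almost certainly clipped off your CD144 epitope, and the remaining wells should be fine for Friday. VE-cadherin's extracellular domain is very trypsin sensitive, especially when EDTA removes the calcium that protects it, while CD31 holds up better. That explains the whole peak sliding left, and your fixed sister well shows the protein was there before harvest.

If you need a flow number, harvest one spare well with Accutase or TrypLE for about five minutes at 37°C. If you can't borrow either, use 2 to 5 mM EDTA in PBS for 10 to 15 minutes. Rinse twice with calcium-free PBS first to loosen the sheet, then finish by gentle pipetting and straining. Stain in a calcium-containing buffer if you use EDTA, since some CD144 clones bind better that way.

I'd expect you to be back above 90%. If it's still dim, check the flow antibody on HUVECs or try a fresh vial. With no well to spare, I'd go ahead on the staining and 95% CD31.

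Record today's 22% as a probable harvest artifact. Any cells you replated should restore surface VE-cadherin in about a day, though I'd allow two or three before a barrier assay.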